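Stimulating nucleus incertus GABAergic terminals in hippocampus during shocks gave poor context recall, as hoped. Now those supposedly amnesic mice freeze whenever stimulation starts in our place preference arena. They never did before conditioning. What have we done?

Most likely a fear memory formed, and retrieving it now depends on the stimulation. These terminals inhibit somatostatin interneurons and so probably influence which principal cells encode the experience. Stimulating again can reinstate that state and retrieve a memory the context alone cannot.

The second possibility is that you have turned the stimulation into a conditioned cue. It accompanied the shocks, so either the visible light or the internal sensation may now predict them, and may even have overshadowed the context.

First check whether your fluorophore controls, given the same light and shocks, also freeze. Where reinstatement works varies between manipulations, so test both groups in the training context and a novel one, counterbalanced: two minutes off, three on at training settings, two off. A reversible rise only in opsin mice, in either context, supports a stored memory.

Then test the opsin mice in a neutral box with light blocked at the ferrule but similar visible leakage, counterbalanced with real stimulation. Freezing to blocked light means a visual cue, which shielding and a masking light should fix. Keep tests brief to limit extinction.

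If only real stimulation works, an internal cue and reinstatement of the context memory both remain possible. In a new cohort, compare shock-paired with unpaired stimulation and shocks without light, and add a group pre-exposed to stimulation, which should weaken cue learning. Tagging the training ensemble and measuring its reactivation would test reinstatement more directly.

Meanwhile, run place preference in unshocked mice, because freezing on the stimulated side can masquerade as preference.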